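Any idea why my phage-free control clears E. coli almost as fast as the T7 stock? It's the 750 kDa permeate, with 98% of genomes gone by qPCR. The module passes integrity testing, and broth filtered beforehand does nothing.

It almost certainly still contains T7. Removing 98% from 10 billion PFU/ml leaves 200 million, and T7 makes up that fiftyfold gap in about one 20-minute cycle. Integrity tests only exclude gross leaks. Cutoffs are nominal and pore sizes vary, so even a sound 750 kDa membrane may pass phage that look too large to fit.

1. Plate serial dilutions of the permeate. Discrete plaques within a few hours confirm phage, whereas a toxic factor would just dilute out.
2. Refilter through a fresh 30 to 100 kDa unit, twice if needed, collecting with clean equipment.
3. Whatever the cutoff, check that a full experimental dose gives no plaques and no lysis in broth, since one survivor can clear a culture.

If phage persist, heat at 90 °C for 15 minutes and retest. This also denatures proteins, so give both arms heated permeate and add purified T7 to one.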